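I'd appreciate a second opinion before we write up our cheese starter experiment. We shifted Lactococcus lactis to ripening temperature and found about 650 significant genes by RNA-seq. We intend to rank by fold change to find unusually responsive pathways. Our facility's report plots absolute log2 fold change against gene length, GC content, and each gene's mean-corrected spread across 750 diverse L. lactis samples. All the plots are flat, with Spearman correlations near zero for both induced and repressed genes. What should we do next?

The flat plot against spread across those 750 samples is the informative detail. That spread measures transcriptional plasticity, a gene's general tendency to change expression. Bacterial fold changes often grow with it, so enrichment favors habitually variable pathways over constrained ones. When that happens, it is worth regressing plasticity out before ranking.

Your contrast shows no such relationship in either direction, and the reference set is broad enough for the check to mean something. There is no trend to remove, so go ahead as intended.

1. Sort genes by signed log2 fold change, from highest to lowest.
2. Run preranked gene set enrichment with your chosen pathway annotations, and correct for multiple testing.
3. Inspect the genes driving each hit, making sure that they have adequate counts and behave consistently across replicates.
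4. Confirm the findings central to your paper with an independent measurement.

Include the facility's plot in your supplement, because it shows readers why ordinary fold changes were a suitable basis for this ranking.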